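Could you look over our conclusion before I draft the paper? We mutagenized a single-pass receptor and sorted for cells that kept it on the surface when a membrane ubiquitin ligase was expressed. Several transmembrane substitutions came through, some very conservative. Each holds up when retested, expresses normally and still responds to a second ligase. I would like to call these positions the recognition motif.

Make one more construct first. A substitution can obstruct downregulation even where the native side chain contributes nothing, and such a mutant would pass all your controls. Replace the entire hydrophobic segment with an equal number of valines, keeping the boundary anchors, juxtamembrane regions and cytoplasmic lysines. Confirm comparable surface expression, then compare its downregulation with wild type. If it remains susceptible, the replaced side chains are dispensable and your mutants probably interfere. If it resists but still responds to the second ligase, a sequence requirement is supported. Meanwhile, write only that these substitutions are incompatible with downregulation.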